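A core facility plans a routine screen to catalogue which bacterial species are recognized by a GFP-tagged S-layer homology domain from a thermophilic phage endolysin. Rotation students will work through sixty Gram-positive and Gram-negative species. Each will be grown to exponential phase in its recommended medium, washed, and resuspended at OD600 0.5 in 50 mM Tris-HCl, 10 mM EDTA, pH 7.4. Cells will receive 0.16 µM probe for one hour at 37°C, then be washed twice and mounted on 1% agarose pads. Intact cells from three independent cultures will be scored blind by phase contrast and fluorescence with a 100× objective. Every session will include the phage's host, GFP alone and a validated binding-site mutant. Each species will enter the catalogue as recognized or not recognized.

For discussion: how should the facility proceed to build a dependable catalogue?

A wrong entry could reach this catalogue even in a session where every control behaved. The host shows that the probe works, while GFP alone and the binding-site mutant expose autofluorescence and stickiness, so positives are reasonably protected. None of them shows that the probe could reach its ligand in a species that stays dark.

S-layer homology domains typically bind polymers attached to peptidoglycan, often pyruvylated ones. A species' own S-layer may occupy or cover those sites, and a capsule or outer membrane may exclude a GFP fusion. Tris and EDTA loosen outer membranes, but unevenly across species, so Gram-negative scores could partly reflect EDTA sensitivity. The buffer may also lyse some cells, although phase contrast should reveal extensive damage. Could the buffer also remove what the probe binds? EDTA releases lipopolysaccharide and disrupts S-layers, and no species here is seen without it. Chemistry makes this only a possibility. That binding really is lost has been observed in a small set of experiments with an SLH probe: some Gram-negative and Gram-positive species label when untreated and go dark in 10 mM EDTA. How common this is, and which ligands are involved, remain uncertain.

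None of the planned controls would warn of it. The host can stay bright or even brighten in EDTA, so it would appear to vouch for the buffer. GFP alone and the mutant are dark either way. Cells that have shed surface material can look intact by phase contrast, and three blindly scored cultures would repeat the same false negative.

I would test each culture of all sixty species in two portions, one in the planned buffer and one in 50 mM Tris-HCl, pH 7.4, alone. Specific labeling without EDTA earns an entry as recognized, whatever happens with it. Labeling only with EDTA suggests masked sites. Darkness in both is entered as no detectable binding to intact cells of that strain, which makes no claim about buried ligands.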